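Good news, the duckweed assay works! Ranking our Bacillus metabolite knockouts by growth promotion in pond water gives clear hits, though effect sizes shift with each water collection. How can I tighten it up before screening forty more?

Collect enough pond water for the whole screen plus repeats, mix it, filter it and freeze single-use aliquots. Check it first with wild type and two known hits, since filtering and freezing change the microbial community. If the effects vanish, use fresh water and treat each collection as a block.

Put wild type, uninoculated controls and one known hit on every plate. Calculate growth rate from frond area and compare each knockout with its own plate's wild type, using differences because ratios get noisy when promotion is weak.

Standardize duckweed age, starting frond number and washed inoculum density. Run four to six randomized wells per strain on three dates, then retest the best hits in two fresh collections to see which hold across waters.

If an early pathway knockout has no effect, delete a downstream step before dismissing that metabolite, since the remaining enzymes might finish it from an intermediate in the water.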